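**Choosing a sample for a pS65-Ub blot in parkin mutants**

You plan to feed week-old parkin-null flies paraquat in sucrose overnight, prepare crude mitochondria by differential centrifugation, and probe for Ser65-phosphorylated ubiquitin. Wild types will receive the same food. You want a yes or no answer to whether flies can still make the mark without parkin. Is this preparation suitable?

Yes. Crude fractions mislead when you measure the basal build-up in untreated parkin nulls, which is obvious in whole lysate but barely registers as a rise after enrichment. Your flies will receive paraquat, and the pS65-Ub it induces is readily detected in mitochondrial fractions, even without parkin. Showing that the mark is made does not require recovering all of it. Keep the samples cold, include protease and phosphatase inhibitors, and load equal protein from both genotypes on one gel. Prepare the mitochondria as planned.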